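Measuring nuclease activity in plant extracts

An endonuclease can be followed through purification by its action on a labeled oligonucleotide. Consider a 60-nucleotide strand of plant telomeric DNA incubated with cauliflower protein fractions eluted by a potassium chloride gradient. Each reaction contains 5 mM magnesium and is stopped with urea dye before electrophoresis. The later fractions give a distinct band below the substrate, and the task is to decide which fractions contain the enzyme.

The customary measure is the lower band's share of the lane, which assumes that only shorter strands run faster. Telomeric DNA, however, has a guanine-rich strand that can stay folded in 7 M urea when cations are present. Later fractions bring more potassium, so compact, uncut substrate could imitate a peak of activity.

Stop each reaction with 10 mM EDTA. Chelation leaves potassium available, so also precipitate the DNA with ethanol and wash the pellet with 70% ethanol. Dissolve it in 7 M urea containing EDTA and no added salt. Have the gel waiting, heat the samples to 90 °C for five minutes, and load them directly. This timing matters greatly, because residual salt can restore a fold within minutes of cooling.

Next, confirm scission. Extract the original fast band, heat it in the absence of salt and promptly rerun it with size standards. Material that reappears at 60 nucleotides was not cut. A substrate with different labels at its ends should yield separately labeled fragments.

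Evidence for this artifact is limited and comes from DNA selection, so let these checks decide whether it applies. Pool only fractions that produce true fragments.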